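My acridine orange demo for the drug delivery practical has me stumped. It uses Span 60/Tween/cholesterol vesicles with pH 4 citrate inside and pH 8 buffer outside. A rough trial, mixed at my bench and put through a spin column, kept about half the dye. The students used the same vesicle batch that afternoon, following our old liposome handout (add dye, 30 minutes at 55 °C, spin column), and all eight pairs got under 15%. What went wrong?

My best bet is the 55 °C incubation, assuming your bench trial was at room temperature. Liposome protocols use heat to get drug across rigid phospholipid membranes, but Span 60 vesicles containing Tween can become leaky at that temperature. The pH gradient then collapses, and the dye is no longer trapped. Acridine orange crosses membranes readily without heating, and eight similar failures point to the protocol rather than the students.

The other candidates are that the gradient ran down while the vesicles sat in pH 8 buffer until the afternoon, or that the handout uses more dye per vesicle than you did. For the first, store them in citrate and exchange the outside buffer just before use. For the second, go back to your trial ratio.

To separate these, take freshly exchanged vesicles and use the handout's quantities and the class's columns. Incubate at room temperature and 55 °C, sampling at 2, 10 and 30 minutes. Leave another portion in pH 8 buffer for four hours, then load it at room temperature. Poor retention only after heating implicates temperature, while poor retention in the aged portion implicates the wait. If everything is low, check the dye ratio and spin settings against your trial.

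For the next class, I would specify 10 minutes at room temperature, adjusted to your time course. Include a control with pH 8 on both sides, because acridine orange also binds to membranes, and some of your original 50% may have been binding. If the gradient won't last a session, reduce the Tween or have students create it themselves by raising the outside pH just before adding dye.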